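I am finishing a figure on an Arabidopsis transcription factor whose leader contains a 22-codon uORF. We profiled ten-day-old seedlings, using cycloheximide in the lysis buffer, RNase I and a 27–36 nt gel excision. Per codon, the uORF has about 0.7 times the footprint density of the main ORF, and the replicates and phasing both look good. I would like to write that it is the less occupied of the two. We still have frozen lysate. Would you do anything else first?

I would make libraries from that lysate with a 20–38 nt excision. Your present ones omit ribosomes with vacant A-sites, which protect about 21–25 nt even in cycloheximide. Such footprints can be enriched near initiation sites and, by one lab's account, at stops and throughout leaders. Your 0.7 is therefore probably low, and good phasing cannot reveal that. Results elsewhere are mixed, so measure the shift, which could be small.

1. Titrate the nuclease to preserve disomes, and analyze their 50–75 nt fragments separately for queuing at the uORF stop.
2. Plot read ends around stop codons by length. Short and long classes should have matching 5′ ends, with 3′ ends about 8–12 nt apart.
3. Confirm that short reads are phased, and compare the separately normalized profiles at starts, early codons and stops.
4. From raw counts, find long ÷ (long + short) for each ORF. Ignoring disomes, the corrected ratio is 0.7 × (main-ORF long fraction ÷ uORF long fraction).

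If you cannot resequence, give the window beside the ratio, say that the true value is probably higher, and soften your claim.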